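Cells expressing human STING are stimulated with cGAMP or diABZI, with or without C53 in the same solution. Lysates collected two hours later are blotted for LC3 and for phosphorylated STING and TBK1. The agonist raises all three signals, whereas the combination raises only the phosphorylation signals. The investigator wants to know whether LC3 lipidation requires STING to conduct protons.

Begin with where the signals originate. Activated STING moves from the ER through the Golgi to endosome-like vesicles, where most lipidation happens. As a rough model:

Lipidation ∝ STING delivered to vesicles × lipidation driven per delivered STING.

Testing the channel means changing the second factor while preserving the first. However, C53 present from the start can almost eliminate delivery by trapping STING in pre-Golgi puncta. The product then approaches zero whatever the channel contributes. Phosphorylation cannot vouch for delivery, because trapped STING still activates TBK1. These blots show only that lipidation and TBK1 signaling are separable.

It follows that **C53 must go in after Golgi arrival**. Lipidation saturates by two hours and is not then reversed, so C53 must also precede its development. Those two bounds give the procedure.

1. Fix agonist-treated cells at 0, 30, 60, 90 and 120 minutes, ideally using a low-expressing clone for synchrony.
2. Stain STING, LC3 and either GM130 or Golgin97. TGN46 is unsuitable because it leaves the Golgi upon STING activation.
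3. Divide each cell's Golgi-overlapping STING intensity by its total, and find the peak before LC3 puncta emerge. In U2OS cells, expect roughly 30 minutes with 1 µM cGAMP or 60 with 1 µM diABZI.
4. Stimulate without C53 pretreatment. Deliver cGAMP in digitonin buffer for 5–10 minutes, then restore inhibitor-free medium.
5. Add C53 at the peak and keep it present until lysis, two hours after stimulation. Include agonist-only, C53-only and simultaneous controls.
6. Verify Golgi entry and exit on parallel coverslips. Use confocal imaging, since departing vesicles cluster beside the stacks.
7. Confirm that C53 suppresses the lyso-pHluorin puncta that mark deacidified vesicles at around 60–120 minutes.

Lost lipidation with preserved trafficking and phosphorylation now supports channel dependence, although other drug effects remain possible. Trapping is documented in few lines and findings elsewhere are mixed, so inspect your simultaneous control for it.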